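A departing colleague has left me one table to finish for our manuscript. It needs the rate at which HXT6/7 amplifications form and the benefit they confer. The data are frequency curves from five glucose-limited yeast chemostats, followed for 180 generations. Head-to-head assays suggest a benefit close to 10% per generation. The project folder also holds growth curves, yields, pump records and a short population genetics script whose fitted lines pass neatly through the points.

I see that the script uses Wright–Fisher, so those neat lines don't settle the rate. That model leaves out start-up, overlapping generations and glucose-dependent growth. For a benefit this large, it can match the sweep and the assays while inflating the rate roughly fourfold.

I can keep the script if I measure its bias. Feeding it its own simulations would hide the problem, so the test data must come from a chemostat model.

Using the growth curves, yields and pump records, I'll simulate Monod growth and the glucose balance from inoculation onward. Ancestors, amplified cells and rival mutants will divide, mutate and wash out by Poisson draws. I'll choose known benefits near 0.1 and known rates at and below the script's estimate, sample on our schedule, and refit. Then I'll record interval coverage and divide each vessel's rate by the estimated-to-true ratio.

Should that prove impossible, I'll divide the estimate by four, the lower bound by five and the upper by three. Those divisors have limited support, so the table would have to call the correction approximate.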